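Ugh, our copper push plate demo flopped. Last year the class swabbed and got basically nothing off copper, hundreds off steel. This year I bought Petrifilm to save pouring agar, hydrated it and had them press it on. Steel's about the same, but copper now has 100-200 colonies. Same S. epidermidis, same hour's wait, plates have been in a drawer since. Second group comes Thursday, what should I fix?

My best bet is the switch to Petrifilm, so go back to swabs on Thursday. Pressing gel onto copper can give a hundred times more colonies or more, while steel barely changes. Copper-injured cells probably recover on the gel but die during swabbing.

A year's tarnish and residue could contribute. Scrub the copper bright with vinegar and salt, rinse thoroughly, wipe with 70% ethanol and let it dry. Wash and wipe the steel too.

Check the inoculum, since broth protects the cells and big drops slow the kill. Suspend them in saline and spread about 10 µL thinly, so it dries within minutes. If the steel films look packed, dilute tenfold, since crowding hides colonies.

Today, try cleaned copper, untouched copper and steel, sampling separate, equal patches by swab and Petrifilm, and read at 24 to 48 hours. If copper grows only by pressing, it's the method. You can still use the films by plating 1 mL of swab liquid on each. Tell the class that blank swabs don't prove sterility.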